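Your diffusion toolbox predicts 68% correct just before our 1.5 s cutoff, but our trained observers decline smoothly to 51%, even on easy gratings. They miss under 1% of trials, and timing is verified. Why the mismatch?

Most likely your toolbox assumes fixed decision bounds, while your observers have learned to lower theirs as the cutoff approaches. Accuracy at a given moment depends on how much evidence is required to respond, so bounds that collapse to nearly zero give roughly chance performance even on easy gratings, with almost no misses. This can happen without any penalty for misses, but it doesn't hold in every task, so test it in yours.

The other candidate is that people sometimes abandon the evidence and guess when time feels short. Variable timing of those guesses would also produce a smooth decline.

1. Simulate your current fit without the cutoff and count responses beyond 1.5 s. Far more than 1% suggests the model is missing a deadline strategy.
2. Refit each observer with collapsing bounds, for example in PyDDM. Try linear and Weibull shapes, letting them reach zero near the cutoff minus nondecision time. Share bounds across intermixed difficulties and account for misses in the likelihood.
3. Compare that with fixed bounds plus timed guesses, allowing drift variability in both. Check accuracy against RT, RT quantiles and miss rates, because rare late trials barely affect BIC. Simulate and refit both models, since they can mimic each other.
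4. If they tie, report whether your conclusions hold under both. Blocks with a 3 s cutoff would confirm the deadline's role, as the decline should shift later after practice.

Avoid patching this with extra drift variability. It produces slow errors, but enough to approach chance would also predict too many misses.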